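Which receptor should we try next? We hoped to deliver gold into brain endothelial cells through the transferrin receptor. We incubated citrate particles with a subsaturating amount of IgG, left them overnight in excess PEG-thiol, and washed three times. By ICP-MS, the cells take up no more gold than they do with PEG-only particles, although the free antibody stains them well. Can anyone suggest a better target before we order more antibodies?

Keep your target until you know the particles carry antibody. Overnight thiol treatment and washing can leave adsorbed IgG undetectable, even when it went on first below saturation, so you may have compared two PEG-only samples. Remake them after reacting the IgG with 5 kDa orthopyridyl disulfide-PEG-succinimidyl valerate (2.5 per IgG, pH 8.6, overnight, 4 °C). That sulfur anchor should retain roughly half. Experience varies between labs, so strip both versions with DTT and hot SDS and quantify them on a gel against unmodified and PEGylated standards. Then repeat the uptake measurement.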